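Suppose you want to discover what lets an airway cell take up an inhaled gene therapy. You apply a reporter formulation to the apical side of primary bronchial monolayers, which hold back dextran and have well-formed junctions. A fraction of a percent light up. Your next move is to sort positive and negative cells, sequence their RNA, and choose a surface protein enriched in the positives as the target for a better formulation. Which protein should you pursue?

That choice depends on which cells land in your positive tube. An intact barrier can have unpolarized cells lying on it, exposing proteins that polarized cells keep below their junctions. If they dominate the positives, your gene list will describe lost polarity, and you may chase a target that an inhaled dose cannot reach.

Dissociation erases position, so image sister inserts first. Stain nuclei, ZO-1 and cell borders, and collect full-depth confocal stacks. Resist scoring just the surface layer, where the stray cells are concentrated. In both orthogonal planes, ask whether each positive lies among its neighbors and shares their junctional belt, or rests above it. Count the groups separately, and trust the sort only if overlying cells contribute little.

If they contribute a lot, ask how they got there. Airway epithelia can eject infected cells within a day or two while staying sealed. Look for fewer overlying cells on unexposed inserts, positives within the sheet at earlier times, and shed positives in apical washes. Those findings would favor real entry followed by extrusion. Evidence for the artifact is narrow, so test both explanations before paying for sequencing.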